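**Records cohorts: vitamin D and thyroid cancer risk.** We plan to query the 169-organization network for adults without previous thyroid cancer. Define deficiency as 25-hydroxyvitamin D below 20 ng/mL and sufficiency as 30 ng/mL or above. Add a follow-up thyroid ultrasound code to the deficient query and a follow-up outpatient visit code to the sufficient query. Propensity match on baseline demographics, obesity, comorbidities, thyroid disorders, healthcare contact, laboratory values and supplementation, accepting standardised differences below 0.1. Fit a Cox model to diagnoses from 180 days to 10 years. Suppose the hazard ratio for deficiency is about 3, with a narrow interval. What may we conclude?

If I imagine this threefold hazard turning out to be wrong despite excellent balance, I have to look for something the balance table never examined. It covers baseline characteristics, but the queries also select on what happened afterwards. Every deficient patient must have a follow-up thyroid ultrasound, whereas a sufficient patient needs only an outpatient visit.

That matters in two ways. People are usually scanned because of a lump, a nodule or another suspicion, so I have enriched one group for patients already on the way to a diagnosis. Scanning also uncovers small papillary cancers, which are common and often remain silent for life. Most of the comparison group will never have that opportunity for detection.

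Could this produce a ratio of 3? As a rough illustration, if 0.2% of ordinary outpatients are diagnosed during follow-up, I need only 0.6% of the scanned group to be diagnosed. That is an entirely plausible yield among people referred for thyroid imaging, and it could well be higher. The bias can explain the whole result.

I can't rely on the safeguards to remove it. Matching on earlier healthcare contact and thyroid disorders doesn't equalise later scanning. The 180-day lag removes early diagnoses but leaves those prompted by subsequent scans. The narrow interval only tells me that the biased comparison is precisely estimated.

I would conclude that deficient patients selected for thyroid ultrasound are diagnosed about three times as fast as sufficient patients selected for a visit, which does not establish that deficiency raises risk. I would rebuild both cohorts with identical criteria known at baseline, then compare ultrasound and biopsy rates and, where available, large or advanced cancers. Requiring ultrasound in both groups is a useful sensitivity analysis, though it still selects on a later event. I expect the ratio to fall substantially towards 1.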